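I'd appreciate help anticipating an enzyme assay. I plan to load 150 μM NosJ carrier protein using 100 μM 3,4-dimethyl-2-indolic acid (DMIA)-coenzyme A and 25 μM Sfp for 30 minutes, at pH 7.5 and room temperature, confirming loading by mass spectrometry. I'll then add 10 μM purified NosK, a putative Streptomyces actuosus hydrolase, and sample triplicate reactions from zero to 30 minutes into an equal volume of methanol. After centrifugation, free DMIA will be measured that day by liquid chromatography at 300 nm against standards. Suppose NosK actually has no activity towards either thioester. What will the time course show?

Let's follow a DMIA group through the tube. It starts on coenzyme A, and Sfp transfers the whole acylated phosphopantetheine arm to NosJ, leaving the thioester intact. We get at most 100 μM loaded carrier, which spends up to an hour at pH 7.5, counting loading.

Could water release it? We would need several percent hydrolysis in 30 minutes to mimic convincing activity. This carbonyl is conjugated to an electron-rich indole and flanked by a methyl group, so it should react slowly. Roughly, we would expect a percent or less. A contaminating esterase is conceivable, but would have to survive purification and accept this unusual substrate.

Next our molecule enters 50% methanol. It either pellets with NosJ or waits in the supernatant for a few hours. The mixture is still near neutral, and any methanolysis gives the methyl ester, which should separate from the acid. Slow hydrolysis during that wait would mostly add a small background across samples.

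So we expect an essentially flat time course, with free DMIA undetectable or at a low level already present at time zero, largely from the coenzyme A stock. A parallel reaction without NosK should look the same.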